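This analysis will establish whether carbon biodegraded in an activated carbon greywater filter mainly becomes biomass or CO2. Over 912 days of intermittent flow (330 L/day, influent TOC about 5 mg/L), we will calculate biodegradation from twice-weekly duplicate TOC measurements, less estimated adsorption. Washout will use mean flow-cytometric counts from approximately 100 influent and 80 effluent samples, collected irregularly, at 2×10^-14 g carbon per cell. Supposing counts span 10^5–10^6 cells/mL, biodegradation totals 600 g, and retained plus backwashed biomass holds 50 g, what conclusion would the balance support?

Organic carbon that is biodegraded is either respired or built into biomass, and that biomass must remain in the bed, leave during backwashing or wash out with the effluent. We will therefore obtain CO2 by difference, subtracting these three biomass terms from the biodegraded total. Washout is the effluent count minus the influent count, multiplied by the volume treated and the carbon per cell.

At 330 L/day for 912 days, the filter treats about 300,000 L, or 3×10^8 mL. At 2×10^-14 g per cell, a mean count of 10^5 cells/mL represents about 0.6 g of carbon over the whole run, and 10^6 cells/mL represents about 6 g. Taking the top of the range and subtracting nothing for incoming cells thus puts washout at roughly 6 g, or 1% of the carbon biodegraded.

Irregular sampling could miss bursts of cells, for example when flow restarts, so we have considered how large that error would need to be. For biomass to reach half of the 600 g, washout would have to supply 250 g on top of the 50 g retained or backwashed. That requires a flow-weighted mean of about 4×10^7 cells/mL throughout the run, some forty times the highest count. Even unsampled bursts at ten times the highest count, carrying a tenth of all the water, would add only about 6 g. The sampling schedule cannot plausibly change the outcome, and the mean counts are adequate for this purpose.

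The balance would support the conclusion that the biodegraded carbon mainly becomes CO2. Biomass accounts for about 51–56 g, leaving roughly 545 g, or about 90%, as mineralised by difference. Such a low net yield is reasonable for an old, sparsely fed biofilm, in which much of the carbon goes to maintenance and dead cells are themselves consumed.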